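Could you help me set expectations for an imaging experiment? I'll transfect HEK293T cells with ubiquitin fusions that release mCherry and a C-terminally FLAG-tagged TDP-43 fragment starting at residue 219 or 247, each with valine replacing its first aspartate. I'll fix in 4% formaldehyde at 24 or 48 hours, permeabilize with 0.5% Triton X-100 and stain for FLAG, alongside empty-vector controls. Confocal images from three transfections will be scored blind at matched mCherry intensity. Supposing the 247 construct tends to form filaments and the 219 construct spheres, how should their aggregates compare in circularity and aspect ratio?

Circularity is 4π × area divided by perimeter squared, so it equals 1 for a perfect circle and falls as an outline becomes elongated or irregular. Aspect ratio is the long axis divided by the short axis of a fitted ellipse, so it starts at 1 and rises with elongation. A sphere looks round in any confocal section, while a filament has a long perimeter for its area.

Could the valine itself influence shape? It replaces an aspartate that would promote N-end rule degradation, and it might affect packing. However, both constructs carry the same substitution and tag, and you are comparing them with each other at matched expression. For the valine to matter, you would need to be claiming identical shapes for the natural fragments. It has no bearing on how the filaments and spheres you describe will score.

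Expect some overlap, because filaments seen end-on, compact tangles and puncta near the resolution limit all look fairly round. Curved or branched filaments may show the difference more clearly in circularity than in aspect ratio. Summarize each transfection separately at each time point.

The 247 aggregates should have lower circularity and a higher aspect ratio than the 219 aggregates. As rough guides, expect circularity of 0.8 to 1 and aspect ratios of 1 to 1.3 for the 219 spheres, against circularity below about 0.6 and aspect ratios of 2 or more for well-resolved 247 filaments.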